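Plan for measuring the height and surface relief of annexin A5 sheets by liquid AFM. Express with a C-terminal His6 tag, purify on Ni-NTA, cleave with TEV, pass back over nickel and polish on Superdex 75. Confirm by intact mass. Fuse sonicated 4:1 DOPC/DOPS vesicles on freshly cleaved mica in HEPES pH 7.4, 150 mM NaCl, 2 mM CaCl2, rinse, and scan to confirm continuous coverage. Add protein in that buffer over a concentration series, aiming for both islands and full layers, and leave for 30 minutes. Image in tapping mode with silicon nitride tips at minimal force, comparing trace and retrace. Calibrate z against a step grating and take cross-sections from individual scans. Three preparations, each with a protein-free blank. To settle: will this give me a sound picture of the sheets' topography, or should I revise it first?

An AFM height is a difference between two surfaces, so the first question is what lies beside the annexin. A complete sheet offers no lipid reference, and a hole reaching mica would add the bilayer's thickness to the step. Confirming continuous lipid coverage and deliberately producing islands addresses both problems. Island edges should give the protein's height above the membrane, roughly 2.5 to 3 nm, while full layers provide stable areas for measuring relief.

The tip may nevertheless respond differently to protein and lipid, leaving an error that does not subtract out. Their charges differ, but 150 mM salt shortens the screening length to roughly 0.8 nm, keeping electrostatic offsets small. Their stiffness also differs, but tapping at minimal force should limit the resulting bias to a few tenths of a nanometre as a rough estimate. Trace and retrace comparison should expose dragging or poor feedback. The grating may have a much taller step than the protein, yet a scale error of a few percent would amount to only about 0.1 nm.

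The sample itself is well matched to the question. A retained histidine tag could add apparent relief or alter packing, but cleavage, reverse nickel purification and intact mass cover that possibility. The few residues left by TEV are unlikely to dominate the contours. A fluid bilayer containing 20% DOPS in 2 mM calcium supports annexin binding and assembly, and keeping the same buffer avoids stripping the protein. Protein-free blanks should reveal adhering vesicles or extra lipid patches. Taking sections from individual scans also preserves vacancies and irregularities that lattice averaging could conceal.

Tip width will make narrow depressions look shallower, but this is an ordinary resolution limit and should not affect broad island steps. None of these risks appears large enough to warrant revision. The work should go ahead as planned, with good confidence that it will give a sound picture of sheet height and accessible surface relief.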